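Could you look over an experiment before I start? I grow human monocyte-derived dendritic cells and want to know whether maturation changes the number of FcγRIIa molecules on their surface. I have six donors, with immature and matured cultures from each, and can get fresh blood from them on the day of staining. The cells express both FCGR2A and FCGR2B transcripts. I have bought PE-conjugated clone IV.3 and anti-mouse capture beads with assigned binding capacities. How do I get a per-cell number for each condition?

The usual approach is to saturate with IV.3 and call the whole signal FcγRIIa. Its flaw is that IV.3 only prefers FcγRIIa, and at saturation it also binds FcγRIIb. You would measure roughly IIa + f × IIb, where f is the fraction of IIb bound, so a change in IIb during maturation could pass for a change in IIa. Diluting IV.3 undercounts IIa, and neither generic Fc block nor background subtraction removes the cross-reaction.

Cover FcγRIIb in every FcγRIIa measurement tube, for each donor and condition. Treat these times as starting points.

1. Titrate IV.3 on both cells and beads, since saturating one does not guarantee saturating the other.
2. Keep freshly harvested, washed cells on ice in azide-containing buffer so that receptor numbers stay stable.
3. Add a validated Fc block, such as Human TruStain FcX. Compare staining with and without it, because some products and serum can compete with detection.
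4. Add unlabeled anti-FcγRIIb clone 2B6 at 10 µg/mL for about 15 minutes. Choose the aglycosylated N297Q variant, whose Fc binds Fcγ receptors poorly.
5. Without washing, add saturating IV.3-PE and your gating antibodies. Incubate for about 20 minutes and wash cold.
6. Stain the beads at the same IV.3 concentration in each experiment, and fit log binding capacity against log fluorescence.
7. Convert the cell signal and its fluorescence-minus-one background separately, then subtract.

Reports of this cross-reaction are mixed between laboratories, so check it on your donors' blood. Adding 2B6 should bring B cells close to background and leave monocytes essentially unchanged. If B cells stay positive, titrate 2B6 upward. An extra unblocked tube of dendritic cells will estimate the error you avoided.

Report antibody-binding sites per cell, since bivalent binding can undercount receptors by up to twofold. If you later measure FcγRIIb itself, leave out the blocking 2B6.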